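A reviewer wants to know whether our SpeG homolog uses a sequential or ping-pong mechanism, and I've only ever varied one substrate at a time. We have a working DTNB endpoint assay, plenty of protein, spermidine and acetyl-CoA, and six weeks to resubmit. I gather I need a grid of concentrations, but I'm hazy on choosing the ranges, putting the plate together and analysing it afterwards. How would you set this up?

I'd run a six by six grid of initial rates and fit both mechanisms globally. Expect sequential, as is usual for GNAT enzymes.

Settle enzyme handling first. Polyamine also binds an allosteric site on SpeG and may prime it, greatly raising the rate and lowering apparent Km. Your homolog may differ, so compare enzyme diluted and preincubated with spermidine against enzyme in plain buffer added last, at identical final conditions. If priming helps, keep spermidine in every enzyme dilution, count the carryover, and report the order of addition.

Next, find each substrate's apparent Km with the other held high, then use 0.25, 0.5, 1, 2, 4 and 8 times that value. Choose an enzyme concentration that gives linear time courses at all four corners, with under about 10% of the limiting substrate consumed. The low corner is the awkward one, since 5 µM CoA gives only about 0.04 absorbance in a plate. If signal is too weak, use cuvettes or shift the range upwards.

Put spermidine down the rows and acetyl-CoA across six columns, then repeat that block without enzyme in the other six. Use the two spare rows for CoA standards. For 50 µL reactions, mix 20 µL of 2.5-fold spermidine, adjusted to assay pH, with 10 µL of fivefold enzyme. Preincubate for five minutes, or longer if that raises pilot rates, and start with 20 µL of 2.5-fold acetyl-CoA. Stop in the same order and rhythm, then develop as usual. Run duplicate plates on three days.

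Subtract matched blanks and fit the untransformed rates in Prism or R. With A and B as the substrate concentrations, sequential is v = Vmax·A·B/(Kia·Kb + Kb·A + Ka·B + A·B), and ping-pong drops Kia·Kb. Compare them by F test and residuals. Use double reciprocal plots for display, where intersecting lines indicate sequential and parallel lines suggest ping-pong. SpeG can be cooperative even after priming, so if your spermidine curves are sigmoidal, add a Hill exponent to both models and expect curved reciprocal plots.

Sequential enzymes can also give nearly parallel lines. If yours do, incubate concentrated, polyamine-free enzyme with acetyl-CoA alone, desalt, and test whether it carries an acetyl group by intact mass and passes it to spermidine. Binding order would need inhibition studies, but the reviewer hasn't asked for that. Allow one week for pilots and two for grids, leaving three for follow-up and writing.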